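How much can I conclude from one antibody's silence? I've been reading about huntingtin clumps, which look like empty shells with one antibody and solid bodies with another. The first probably finds fewer usable sites in the interior, though nobody knows the molecular reason.

Then there is ApoE, a lipid carrier that one antibody detects poorly on blots when certain sugars are attached, possibly over its binding site. Trimming them off raises the signal without adding any protein. Both readings confuse the state of a small site with the amount of a whole molecule.

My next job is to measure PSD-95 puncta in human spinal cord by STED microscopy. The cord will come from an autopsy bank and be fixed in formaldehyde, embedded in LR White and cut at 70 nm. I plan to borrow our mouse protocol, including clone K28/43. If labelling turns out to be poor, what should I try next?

I would again be asking one site to speak for a protein, after a history that might leave it hidden or altered. Blank synapses could be like those apparently empty shells, and I might discard good blocks or infer degeneration. Unlike with ApoE, I have no identified modification to remove. Weaker fixation could compromise other targets, and removing resin damages ultrastructure.

Changing antibody is the better lead. In array tomography, K28/43 labels mouse and surgical cortex, yet gives next to no specific labelling in autopsy cortex, where sibling clones succeed. Postmortem epitope change is an untested explanation, and I can only suspect that cord behaves alike. I'll hold the processing constant and titrate K28/77, K28/74 and K28/37 beside K28/43 on cord from several donors. Real puncta should continue through at least two sections, sit beside synapsin and be distinct from lipofuscin. If a sibling reveals them, I'll use it for the entire series.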